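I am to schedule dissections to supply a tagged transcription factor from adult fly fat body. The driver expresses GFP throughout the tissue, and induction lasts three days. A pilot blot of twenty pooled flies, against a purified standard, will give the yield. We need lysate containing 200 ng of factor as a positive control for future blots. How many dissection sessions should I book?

This is a pooled measurement, and pooling lets empty cells mask full ones. Uniform GFP is no guarantee, since another protein can build up in just a minority of fat body cells. Anyone assigning the blot's value to each cell would then badly underrate the producers.

But that error requires a claim about individual cells, and I am making none. My product is itself a pool. Whether the factor comes from every cell or one in four, the pilot measures what ends up in the tube.

I'll divide 200 ng by the pilot's yield per fly, add my usual allowance for handling losses, and book enough sessions for that many flies, keeping their age, dose and induction time the same.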